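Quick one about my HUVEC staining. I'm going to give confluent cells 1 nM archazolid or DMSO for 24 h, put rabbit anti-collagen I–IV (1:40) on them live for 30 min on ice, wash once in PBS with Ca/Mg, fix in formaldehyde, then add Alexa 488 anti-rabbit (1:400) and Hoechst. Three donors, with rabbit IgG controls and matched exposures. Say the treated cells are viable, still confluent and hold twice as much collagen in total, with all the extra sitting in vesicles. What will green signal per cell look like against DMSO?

You'd expect about the same green signal per cell as with DMSO. Antibody applied to live cells reaches only exposed extracellular collagen, and all your extra collagen is inside vesicles.

That would change if the primary got into those vesicles, through either endocytosis or damaged membranes. But endocytosis essentially stops on ice, and viable cells exclude a 150 kDa IgG. Formaldehyde can make membranes somewhat leaky afterwards, but you've washed off most of the free primary by then, and any secondary that gets in has no collagen-bound rabbit antibody to find. Background left by the single wash should be similar in both groups and will show in your IgG controls. Both monolayers are also confluent, so access to the matrix underneath should be similarly limited.

So the surface reading holds. After background subtraction, expect an archazolid-to-DMSO ratio near 1, within donor scatter, with the doubling in total collagen invisible to this stain.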